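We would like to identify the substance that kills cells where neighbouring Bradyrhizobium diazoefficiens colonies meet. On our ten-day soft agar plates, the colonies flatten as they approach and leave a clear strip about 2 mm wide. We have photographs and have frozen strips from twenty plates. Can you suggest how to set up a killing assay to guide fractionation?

The usual approach treats a clear strip as nearly empty, but it can contain about 10⁸ viable cells/ml. Even agar 4 mm beyond an outward edge can hold 10⁷, around 100 times what a steep extrapolation predicts. These are single-strain guides, so check fresh strips before fractionating. Homogenise them, plate 10⁻² through 10⁻⁶ dilutions, and divide colonies by the product of plated millilitres and total dilution. Also use live/dead staining and test outgrowth in fresh medium. If abundant cells are alive, build your assay around suppressed growth and motility.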